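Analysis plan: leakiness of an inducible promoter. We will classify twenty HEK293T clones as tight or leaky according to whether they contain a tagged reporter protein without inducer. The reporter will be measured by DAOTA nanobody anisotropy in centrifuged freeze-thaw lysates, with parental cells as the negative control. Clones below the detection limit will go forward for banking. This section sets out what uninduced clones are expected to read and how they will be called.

A quick classification could call weakly leaky clones tight, because a limit set in merely spun lysate includes removable background. Scoring against buffer would risk the opposite error, since even parental lysate is expected to read high.

We will therefore include the warm nuclease step, which lowers this background. Each 1.5 × 10^7 cells will be freeze-thawed three times in 300 µL PBS, pH 7.2, containing 5 mM MgCl2, Triton X-100 and protease inhibitors. Lysates will receive 3 µL UltraNuclease and 1.5 hours at 37 °C, followed by centrifugation (20,000 × g, 20 minutes, 4 °C).

One parental lysate will be divided among full treatment, ice, and warming without enzyme, to show whether incubation alone contributes. These will be spun and compared with buffer using an irrelevant DAOTA nanobody. An induced sample will be used to confirm reporter survival.

Tight clones should match treated parental lysate, which may still exceed buffer. We will call a clone leaky when it exceeds the mean of concentration-matched, treated parental blanks by three standard deviations, and bank the rest.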